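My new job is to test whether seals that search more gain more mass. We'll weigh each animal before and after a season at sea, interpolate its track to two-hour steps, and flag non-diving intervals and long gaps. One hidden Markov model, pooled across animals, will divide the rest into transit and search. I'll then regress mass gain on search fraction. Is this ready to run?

My predictor rests on a choice that nothing in the plan tests, namely that there are two ways of moving. A fit accepts such a premise and bends its other numbers to suit. Crystallographers who model zinc where a protein really holds manganese get a respectable structure, with the site simply appearing about four-fifths full.

For me, the number that bends is time in transit. Seals may search loosely around patches as well as tightly inside them, and with only one search state, part of that looser movement counts as travel. A constant shortfall would leave my slope alone, but this one can be negligible in one seal and large in another. A broad searcher could seem to fatten on very little effort, and I'd call it efficient.

It isn't ready until I add a pooled model with focused search, broad search and transit. I'll try about 25 starting sets for each model and map the decoded tracks side by side, looking for winding stretches labelled transit. If the third state collects those and leaves quick, straight travel, it stays. Then I'll run the regression on both the original fraction and focused plus broad search, and report whether the relationship holds.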